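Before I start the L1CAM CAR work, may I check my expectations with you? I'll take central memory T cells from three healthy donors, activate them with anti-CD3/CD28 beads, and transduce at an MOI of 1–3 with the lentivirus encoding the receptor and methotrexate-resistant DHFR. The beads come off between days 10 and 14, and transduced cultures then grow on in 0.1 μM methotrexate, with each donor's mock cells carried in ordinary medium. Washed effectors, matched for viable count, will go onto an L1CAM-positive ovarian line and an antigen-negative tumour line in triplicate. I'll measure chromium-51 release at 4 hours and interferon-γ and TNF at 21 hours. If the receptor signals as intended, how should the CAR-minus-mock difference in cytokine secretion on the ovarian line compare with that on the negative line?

I first ask what separates the CAR cells from the mock cells besides the receptor. They have been transduced and selected in methotrexate, which could shift the CD4 to CD8 ratio or the activation state. Matching viable counts would not remove that difference, and the subsets do differ in cytokine output.

How much could that matter? A subset shift changes the capacity to secrete, but the cells still need a trigger. Without one, rested T cells release little interferon-γ or TNF, and only a minority should be alloreactive against either tumour line. To imitate targeting, the shift would have to generate a large response specifically against the ovarian line in all three donors. I would expect it to alter background modestly, whereas a working CAR commonly raises secretion by roughly tenfold or more. Any general activation or tonic signalling should also appear on the negative line, which makes your comparison useful.

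I also wonder about methotrexate carryover suppressing the response. The effectors are washed, the selected cells carry resistant DHFR, and secretion over 21 hours does not require proliferation, so I see little scope for that to hide the effect.

I therefore expect the CAR-minus-mock difference to be clearly positive and much larger on the L1CAM-positive ovarian line, for both interferon-γ and TNF. On the negative line it should be near zero or small. The magnitude will vary between donors, partly with their subset composition, but the direction should hold in each, and four-hour chromium release should show the same preference. Your expectation of an antigen-dependent response is sound, and the design should reveal it.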